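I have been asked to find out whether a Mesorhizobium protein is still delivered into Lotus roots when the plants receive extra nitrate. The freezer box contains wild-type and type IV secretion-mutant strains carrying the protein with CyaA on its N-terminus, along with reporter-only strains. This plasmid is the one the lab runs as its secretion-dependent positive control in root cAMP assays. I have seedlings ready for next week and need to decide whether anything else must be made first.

This exact fusion already serves as our positive control, so its orientation is validated for this protein. I would build fusions at both ends for an untested candidate, even a close relative, because reporter placement can prevent delivery despite good expression. Here that question is settled, and I need no new cloning. I will use the existing wild-type and mutant strains with and without extra nitrate, confirm expression, and include uninoculated and reporter-only roots under each condition. Then I will compare the secretion-dependent cAMP signal across independent replicates.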